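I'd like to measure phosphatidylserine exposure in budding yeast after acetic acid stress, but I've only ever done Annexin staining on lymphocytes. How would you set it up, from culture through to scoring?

The main difference from lymphocytes is that you must digest the cell wall so Annexin can reach the membrane, then protect the spheroplasts with sorbitol throughout.

- Grow cells in YPD to an OD600 of about 0.5. Transfer to medium at pH 3.0 with 0, 40, 80 or 120 mM acetic acid for about 200 minutes, since sensitivity varies by strain.
- Wash in 1.2 M sorbitol, 0.5 mM MgCl2 and 35 mM potassium phosphate, pH 6.8.
- Digest in that buffer at 30 °C, starting with about 20 U/ml zymolyase. Check every ten minutes, stopping when most cells in a test drop lyse in water.
- Spin gently and wash into 10 mM HEPES, 140 mM NaCl, 2.5 mM CaCl2 and 1.2 M sorbitol, pH 7.4.
- Stain a million cells in 100 µl with 5 µl Annexin V-FITC and 2 µg/ml PI for 20 minutes in the dark. Add calcofluor white to show bud scars as chitin rings, shortening the digestion if they aren't visible.

Score at least 300 cells per condition by microscopy, across three independent cultures. Healthy cells can expose phosphatidylserine at bud scars, so check this in your untreated sample and ignore signal on the rings. Count PI-negative cells with Annexin rims or patches outside scars as exposure, including patches on chitin spots, which can mark wounds. Report PI-positive cells separately, because Annexin also enters leaky cells. Flow cytometry is better for large series once you trust the pattern, but can't exclude scars.

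Include heat-killed cells as a staining control, and check PI before and after digestion to reveal damage from the preparation itself.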